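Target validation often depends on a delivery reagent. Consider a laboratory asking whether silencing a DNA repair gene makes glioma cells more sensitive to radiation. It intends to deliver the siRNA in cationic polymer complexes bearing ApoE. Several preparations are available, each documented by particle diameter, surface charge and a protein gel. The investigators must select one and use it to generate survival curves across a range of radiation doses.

An unchanged survival curve says nothing about the gene unless silencing occurred. Begin by setting aside preparations precoated with polysorbate 80. This established way of anchoring ApoE to solid nanoparticles can prevent polyplexes from entering cells. Because it can also increase bound protein and leave size and charge unremarkable, the available records may favour the worst candidate. Using less surfactant can destabilize the complexes.

Prepare and qualify the reagent as follows.

1. Obtain the polymer mass in pg by multiplying pmol siRNA, nucleotides per duplex, the nitrogen-to-phosphate ratio and the mass per protonatable unit. For polyethyleneimine (PEI), use 43 g/mol and an initial ratio of 7.
2. Mix polymer into siRNA in 10 mM HEPES, pH 7.2, and allow 30 minutes for assembly.
3. Introduce ApoE without surfactant and incubate for one hour at room temperature. Treat 12.5 µg/mL as the starting point for a titration.
4. Incubate cells for 24 hours in serum-free medium with 50 pmol labelled siRNA per well of a 24-well plate.
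5. Measure uptake by flow cytometry after trypan blue quenching, against volume-matched uncoated polyplexes and free siRNA.
6. Examine binding in a separate batch by two 10-minute centrifugations at 12,500 g, followed by SDS-PAGE with an ApoE standard.
7. Verify target knockdown against a non-targeting siRNA before irradiating any cells.

The polymer determines how much coating helps. PEI retains little ApoE, gains little uptake and may still fail to silence. A largely hydrophobic polymer can gain substantially in uptake, although knockdown may remain partial.

These expectations rest on very few materials in a single cell line, which is why the cellular checks govern selection. Any claim of receptor-mediated entry needs a competitor such as receptor-associated protein. Success in culture also does not predict brain delivery, since adsorbed ApoE may be lost in blood.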